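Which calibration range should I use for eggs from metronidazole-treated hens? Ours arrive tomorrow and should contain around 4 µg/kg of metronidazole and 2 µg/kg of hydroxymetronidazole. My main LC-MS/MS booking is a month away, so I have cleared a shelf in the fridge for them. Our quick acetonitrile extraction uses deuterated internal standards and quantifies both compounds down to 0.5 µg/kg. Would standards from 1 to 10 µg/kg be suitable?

Freeze the samples tomorrow. Homogenise the eggs, arrange a short run to assay a portion that day, and put the remainder at −20 °C in single-use aliquots. Both compounds last a month that way, whereas most of each can disappear in the fridge. Your proposed range should then work.

If you must refrigerate, design for what will be left after the month. Metronidazole would be about 4 × 0.40 = 1.6 µg/kg, and hydroxymetronidazole about 2 × 0.25 = 0.5 µg/kg. That puts the metabolite below your bottom standard and right at your quantification limit. You would need a more sensitive preparation, such as solid-phase extraction with concentration, and validated matrix-matched calibration from below 0.5 to above 4 µg/kg. Your deuterated standards go in after the loss, so they cannot compensate.

Those multipliers have little evidence behind them. Test stored aliquots in replicate against fresh standards while there is time to change methods, dividing by the initial result to get your own retained fraction. Report uncorrected concentrations with their storage history.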